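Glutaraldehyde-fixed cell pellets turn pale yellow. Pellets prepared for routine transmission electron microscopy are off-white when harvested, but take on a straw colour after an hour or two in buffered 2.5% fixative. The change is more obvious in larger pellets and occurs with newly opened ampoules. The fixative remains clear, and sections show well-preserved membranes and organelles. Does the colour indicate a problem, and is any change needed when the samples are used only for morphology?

The straw colour is normal, and no change is needed for morphology. Glutaraldehyde reacts with amino groups, mainly on proteins, to form conjugated products that absorb blue light, so fixed cells and tissues commonly turn yellow. Larger pellets look darker because there is more reacted material to look through.

Clear fixative, the same result with new ampoules and, above all, well-preserved membranes and organelles give no reason to suspect the reagent or the procedure. The depth of colour is not a reliable measure of fixation quality, so there is no need to shorten fixation or try to remove it. The pellet will turn dark brown or black in osmium anyway.

Continue with the existing protocol, keeping to the usual good practice:

1. Keep pellets no more than about 1 mm thick in at least one dimension. Glutaraldehyde and especially osmium penetrate slowly, so cut larger ones up once they are firm, or embed fragile ones in 2% low-melting agarose first.

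2. Use at least 10 to 20 volumes of fixative for one to two hours at room temperature. Gently freeing the pellet from the tube wall lets fixative reach both sides.

3. Wash three times for 5 to 10 minutes in buffer before osmication, because residual aldehyde reduces osmium and can leave precipitate. The yellow colour will remain after washing.

The signs that would merit attention are stock fixative that is itself yellow or cloudy, which should be replaced, or swollen mitochondria and extracted cytoplasm confined to the pellet centre, which call for smaller pieces. Cutting through a large pellet after osmication is a quick check, as a pale core means that the osmium has not reached the middle.

The same chemistry causes autofluorescence and can mask epitopes, so a separate sample for fluorescence or immunolabelling is better fixed in 4% formaldehyde with little or no glutaraldehyde. Neither effect matters for routine ultrastructure.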